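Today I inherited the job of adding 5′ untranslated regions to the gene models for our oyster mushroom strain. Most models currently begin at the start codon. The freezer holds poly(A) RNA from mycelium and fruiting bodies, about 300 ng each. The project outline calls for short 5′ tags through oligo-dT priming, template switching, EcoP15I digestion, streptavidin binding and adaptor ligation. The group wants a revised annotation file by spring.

I can only move a gene boundary where enough tags map to form a peak, so reads lost to artifacts will cost me the weakly expressed genes. That makes the reverse-transcription primer my first decision. Ordinary oligo-dT can end up in byproducts, and a 5′ biotin-TEG group holds these down. I will put it on that primer and the switching oligo alike, and on both primers for the roughly three PCR cycles before digestion.

Reserving biotin for the switching oligo would keep poly(A) ends off the beads. What matters, though, is which molecules survive the entire preparation. If I give the switching oligo a handle of its own and amplify from that and the ligated adaptor, those ends should fall far behind over twelve cycles.

There is little evidence on how well this works. I will sequence shallowly first and divide the reads containing primer sequence, in either orientation, by all raw reads.

Once that looks acceptable, I will sequence deeply, call peaks and stretch each model to its upstream peak, stopping short of neighbors on the same strand.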